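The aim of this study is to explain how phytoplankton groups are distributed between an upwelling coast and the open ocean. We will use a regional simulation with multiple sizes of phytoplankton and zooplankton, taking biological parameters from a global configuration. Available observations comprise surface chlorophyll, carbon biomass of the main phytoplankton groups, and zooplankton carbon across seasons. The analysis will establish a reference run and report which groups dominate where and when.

A run accepted on chlorophyll alone could rank the groups backward, with cyanobacteria first and diatoms last even inshore. Fast growth and abundant nutrients do not guarantee diatom dominance when every grazer has the same low-prey refuge, probably because it gives too much shelter to the small cells that compete best for nutrients. We will therefore resolve the size dependence of that refuge ahead of all other tuning.

**Formulation.** Each grazer's food supply, F, will be the sum of all prey biomass weighted by size preference. Its feeding threshold will be T = a·V^0.27, with V its volume in µm³ and T in mmol C/m³. Usable food will be X = max(F − T, 0). Specific ingestion will equal gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax denotes the maximum rate, k denotes half-saturation and Λ = 1 m³/mmol C. Each prey will supply its weighted share of that ingestion.

**Runs.** The primary run will use a = 0.012, so that thresholds climb from roughly 0.04 to 3 over volumes of 10² to 10⁹ µm³. A second will use a = 0.025 to favor larger plankton. A control will give all grazers one threshold. Forcing and all remaining parameters will be identical. We will not rely on retuning the control's threshold or widening prey preferences, since neither makes the refuge depend on size.

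**Selection.** We will score the runs on group biomass with distance offshore, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. Chlorophyll will serve only as a check on the total. If community data favor the higher coefficient, we will note that the lower one is closer to the few available feeding measurements.

**Limitations.** The scaling awaits experimental support and may not transfer between regions. We will track whether the biggest diatoms survive and whether zooplankton richness declines. Prey switching and other zooplankton mortality formulations will remain untested alternatives.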